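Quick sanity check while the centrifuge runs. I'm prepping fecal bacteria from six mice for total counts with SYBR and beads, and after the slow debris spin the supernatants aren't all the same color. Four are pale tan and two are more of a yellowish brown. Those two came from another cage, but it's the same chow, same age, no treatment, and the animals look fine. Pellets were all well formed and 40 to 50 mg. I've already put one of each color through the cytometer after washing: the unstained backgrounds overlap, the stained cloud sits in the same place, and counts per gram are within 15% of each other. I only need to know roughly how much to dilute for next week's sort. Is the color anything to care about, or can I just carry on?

Carry on. Tan to yellowish brown is normal for fecal supernatants, and a cage difference probably reflects small variations in bile pigments, microbiota or when the mice last ate. You've already checked the ways it could affect your counts: the backgrounds overlap, the staining matches, and 15% is ordinary variation for this assay.

For next week's dilution:

- Count the remaining four as planned, and use one common dilution if all six fall within about twofold.
- Aim for roughly 1 to 10 million cells per mL, then adjust on the sorter to a few thousand events per second, or whatever the operator prefers.
- Keep some concentrated suspension back on the day, since diluting further is quicker than spinning cells down again.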